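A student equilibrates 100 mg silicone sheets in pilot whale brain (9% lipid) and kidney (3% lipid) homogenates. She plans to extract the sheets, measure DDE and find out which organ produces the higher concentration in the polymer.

Sheets absorb contaminant-bearing lipid in amounts that depend on the organ.

1. Will the fattier tissue add more weight?

Probably not. Expect around 0.3% from brain and 0.6% from kidney, although evidence is slim and she should check with replicates.

2. What should she calculate?

She needs each sheet's own fractional dry weight gain, f. Then C = A/[m(1 + Kf)], with blank-corrected amount A, initial mass m and lipid/silicone partition coefficient K (roughly 23 if unknown).

3. Would one shared f do?

It would leave her kidney-to-brain ratio about 7% too high.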